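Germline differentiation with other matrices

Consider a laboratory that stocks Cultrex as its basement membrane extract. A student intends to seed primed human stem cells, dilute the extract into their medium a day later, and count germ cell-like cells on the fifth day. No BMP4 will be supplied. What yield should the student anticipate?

There may be none. With Geltrex, next-day overlays give mostly epiblast-like or amniotic tissue on day 5, whereas 2-hour overlays give germ cell-like cells by day 3. Timing is the probable, unproven reason, and another extract needs its own check.

Try the full early schedule first. Plate 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632, overlay with 4% at 2 hours with inhibitor retained, and renew daily without inhibitor from 24 hours. Repeat this with Cultrex, including 24-hour overlays for both. Select the condition by the fraction co-expressing TFAP2C, NANOG and SOX17 on days 3 and 5.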